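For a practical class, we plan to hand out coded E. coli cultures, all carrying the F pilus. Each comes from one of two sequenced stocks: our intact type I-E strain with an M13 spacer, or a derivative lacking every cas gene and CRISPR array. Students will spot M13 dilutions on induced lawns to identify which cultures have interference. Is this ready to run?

One fixed challenge giving a yes-or-no verdict can overlook weak responders, much as a spin that collects the enzyme CaMKII's alpha clusters misses most beta ones. Plaques can likewise miss weakened Cascade, probably because infection recurs, which is why partial mutants call for transforming pre-induced cells with target, escape and empty plasmids.

That mistake requires an intermediate strain, though, and you have none. One stock has the full system, and the other has no machinery to leave residual activity.

Run it as written, with tenfold dilutions. Students should see at least 10,000-fold lower plaquing on the intact strain.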